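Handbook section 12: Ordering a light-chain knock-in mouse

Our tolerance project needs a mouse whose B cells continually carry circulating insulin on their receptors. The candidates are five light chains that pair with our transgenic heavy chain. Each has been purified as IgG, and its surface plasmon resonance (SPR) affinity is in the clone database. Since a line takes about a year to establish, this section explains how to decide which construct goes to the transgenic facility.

Use SPR only for coarse sorting, because soluble IgG can misrank B cell receptors, even with monomeric antigen and equal receptor levels.

1. Transduce each light chain into IL-7-cultured, RAG-deficient, heavy-chain transgenic marrow. Testing the membrane form matters most, since the mouse will use it. Include a nonbinder for background.
2. Gate on one narrow band of surface immunoglobulin, so abundance cannot mimic affinity. Stain with a Fab to avoid crosslinking.
3. Titrate singly biotinylated insulin from 0.1 nM to 10 µM, remembering that it self-associates at micromolar levels. Include mouse insulin, which the cells will encounter.
4. Repeat with unlabeled insulin, identically timed quick washes, and a noncompeting detection antibody, since labels can alter binding. Occupancy is background-subtracted signal divided by its saturating value.
5. Chase labeled insulin with excess unlabeled insulin to measure retention. Fit signal = background + amplitude × exp(−koff × t).
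6. Choose by occupancy near physiological levels, supported by half-life (0.693/koff). Evidence for reversals is limited, so measure every candidate.
7. Before ordering, transfer cells into the intended strain, because capture depends on the host. Stain spleen and pancreatic nodes for bound insulin a week later.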